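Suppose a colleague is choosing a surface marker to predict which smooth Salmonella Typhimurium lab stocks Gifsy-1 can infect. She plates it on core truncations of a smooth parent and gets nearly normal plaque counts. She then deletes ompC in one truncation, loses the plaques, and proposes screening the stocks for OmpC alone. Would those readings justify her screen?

They would not, because she has mapped the route into rough cells. On smooth Typhimurium S-13, O-antigen keeps this phage's tail tip from outer membrane proteins, and attachment depends on its side fiber binding the core's branch galactose, Gal II. Truncation strips away O-antigen too, opening an OmpC route that needs no Gal II. Her screen could thus track a protein that smooth stocks do not need for infection.

Her most useful next step is to delete waaB in the smooth parent, which removes Gal II. She should verify by silver staining that O-antigen remains, then plate on the mutant and its complemented derivative. This tests the branch only, and says nothing about main-chain sugars.

She should also delete O-antigen synthesis genes to obtain a rough control with a complete core, and compare its adsorption with that of the truncations, even those that plaque. Finally, she should delete ompC in the smooth parent.

If the waaB mutant resists until complemented while the smooth ompC mutant stays sensitive, she should drop the OmpC screen and evaluate Gal II as her marker.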